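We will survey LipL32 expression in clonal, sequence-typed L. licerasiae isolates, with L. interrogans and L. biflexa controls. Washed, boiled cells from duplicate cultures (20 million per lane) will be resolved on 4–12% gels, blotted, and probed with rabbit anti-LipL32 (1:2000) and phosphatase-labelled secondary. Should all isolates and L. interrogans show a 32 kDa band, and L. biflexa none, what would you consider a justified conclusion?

An immunoblot of boiled whole cells identifies a protein by both its size and its recognition by antibody. LipL32 is an abundant, well-conserved lipoprotein of pathogenic and intermediate leptospires and is absent from the saprophyte L. biflexa, so a rabbit antiserum should recognise an L. licerasiae version.

Could the band be an unrelated protein that binds the antiserum or secondary antibody? It would have to run at the same position as LipL32 in L. interrogans, occur in every isolate, and be missing from an equal load of L. biflexa. That is an unlikely coincidence. Washing and the blank L. biflexa lane also argue against medium components, while clonal, sequence-typed cultures make contamination with L. interrogans implausible.

The justified conclusion is that all the tested L. licerasiae isolates express a LipL32 homologue of the expected size, antigenically related to that of L. interrogans, under these culture conditions. With agreement between duplicate cultures, the design is sufficient for this survey of expression.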